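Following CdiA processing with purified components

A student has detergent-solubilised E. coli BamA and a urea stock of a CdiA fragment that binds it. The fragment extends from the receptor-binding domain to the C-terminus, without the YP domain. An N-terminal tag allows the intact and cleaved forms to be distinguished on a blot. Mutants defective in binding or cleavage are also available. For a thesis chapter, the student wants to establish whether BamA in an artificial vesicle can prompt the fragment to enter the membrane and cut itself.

Most people would reach for E. coli polar extract, which seems native, supports barrel folding by BamA, and promises little spontaneous insertion. Unfortunately, it yields no detectable CdiA cleavage. CdiA appears to insert itself after docking, without using BamA's gating action, so conditions for folding are a poor guide. Extract vesicles also lack the outer membrane's lipopolysaccharide.

The decisive step is to choose DMPC, the saturated C14 phosphatidylcholine. Cleavage declines with C12 and C10 chains and is undetectable with C16, C18 or unsaturated PC, or with short-chain PE or PG. DMPC's hydrophobic thickness of 24–25 Å resembles that of the outer membrane, although this explanation remains unproven.

1. Combine 200 µl of 10 µM BamA, in Tris-buffered saline at pH 8 with 0.03% dodecyl maltoside, and 40 µl of sonicated aqueous DMPC (20 mg/ml). Process a protein-free sample in parallel.
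2. Leave the mixtures on ice for five minutes, dilute with 8 ml of detergent-free buffer, and keep them cold for 30 minutes.
3. Centrifuge for two hours at about 250,000 × g. Take up each pellet in 200 µl and sonicate briefly to translucency.
4. Dilute CdiA freshly from urea to 1 µM with about 2.5 µM reconstituted BamA. Withdraw samples over four hours, holding 25 °C closely because the lipid melts near 24 °C.
5. Probe for the tag, and divide the cleaved signal by the sum of both forms.

Empty vesicles should cleave only about a tenth of the protein, whereas BamA raises this to some 70% or more. The binding mutant should fall near background, and the cleavage mutant should remain whole. If cleavage is weak, test insertion by pelleting and carbonate washing, which should retain roughly 80% after half an hour.

These expectations rest on a single fragment. Other temperatures or blends may reorder the lipids, and behaviour with lipopolysaccharide remains untested by this assay.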